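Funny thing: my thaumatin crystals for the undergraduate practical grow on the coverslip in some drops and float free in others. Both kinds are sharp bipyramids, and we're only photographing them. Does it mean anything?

It means nothing is wrong, and only reflects where each crystal happened to start growing. Some nucleate on the coverslip, often at a speck of dust or a tiny scratch, and stay attached. Others start in the solution or at the drop's surface and remain loose. Sharp bipyramids are the classic form of thaumatin grown with tartrate, so both kinds are fine for your practical.

For the photographs, a few things help:

- Attached crystals are easiest to focus on because they stay still, though they may have one flattened side where they grew against the coverslip.
- Free crystals often show the complete shape best. Let the tray rest on the stage for a minute or two so they settle.
- Shoot through the sealed coverslip and keep the lamp low, since drying or warming can spoil the edges.
- Crossed polarizers can give attractive colours, especially with glass coverslips. A crystal that stays dark as you rotate it may simply be viewed down its optic axis.

If you get both kinds in one tray, they make a handy illustration of how surfaces help crystals nucleate.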